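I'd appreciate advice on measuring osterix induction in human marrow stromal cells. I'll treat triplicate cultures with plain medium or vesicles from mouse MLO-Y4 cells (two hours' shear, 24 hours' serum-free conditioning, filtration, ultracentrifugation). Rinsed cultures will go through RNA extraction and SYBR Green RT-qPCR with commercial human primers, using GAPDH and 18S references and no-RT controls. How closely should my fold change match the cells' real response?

The step I'd look at hardest is the rinse, because it won't remove vesicles that have bound or been internalised. Their mouse RNA enters only your treated extracts, and primers sold as human aren't necessarily human-specific. MLO-Y4 cells belong to the osteoblast lineage, so osterix mRNA could be among that cargo. SYBR Green would count a mouse product too, and your no-RT controls would stay blank.

How much would it take? As a rough estimate, a dose might carry 1–10 ng of RNA, of which a tenth or less remains at harvest, against about a microgram from the human cells. Mouse RNA would then be at most around 0.1% of the extract. To mimic a twofold induction, it would need to be about a thousand times richer in amplifiable osterix than the human RNA. Osterix can be very scarce in uninduced stromal cells, so that is conceivable. However, vesicle RNA is mostly short or fragmented, delivered RNA decays, and both primers would have to tolerate any species mismatches. A substantial false signal is therefore unlikely unless your baseline is near the detection limit.

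The references are safer still. The 18S primers will almost certainly amplify mouse RNA, and the GAPDH pair might, but such a small addition won't measurably shift either Ct.

I'd expect your fold change to track the real mRNA response within ordinary qPCR error, roughly 20–30% if the untreated cultures amplify reliably. Align the osterix primers against mouse Sp7 and run RNA from one full vesicle dose alone. If that is negative, or at least five cycles later than the untreated cultures at equivalent input, carryover is negligible. If it comes closer, switch to human-specific primers. If the untreated Ct is around 35 or later, report induction without putting much weight on its exact size.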